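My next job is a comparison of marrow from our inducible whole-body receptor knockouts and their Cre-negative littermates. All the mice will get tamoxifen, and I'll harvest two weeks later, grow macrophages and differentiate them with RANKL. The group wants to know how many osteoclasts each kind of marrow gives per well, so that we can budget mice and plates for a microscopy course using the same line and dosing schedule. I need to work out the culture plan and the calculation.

With whole-body knockout marrow, I should think about what the number will be used for. Trouble comes when a higher count is taken to mean that the gene acts within the differentiating cells. Deleting a gene in the animal can give an increase that deleting it in isolated macrophages doesn't, so that claim needs both experiments.

I'm being asked for a yield, though, and the course will use marrow prepared just like mine. Whatever might make the genotypes differ, culturing their marrow measures exactly the capacity we need to budget for. The ordinary assay will do.

First I'll flush the same bones from every mouse and keep the preparations apart. They'll get three days on non-treated plastic in alpha-MEM supplemented with 15% fetal bovine serum, 1x GlutaMAX and 1x penicillin-streptomycin. M-CSF goes in at 30 ng/mL from the first day to the last.

Next I'll expand them in six-well plates for three more days, lift them and record the total number of macrophages from each animal.

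Then I'll plate 2,000 per well in 96-well format with RANKL at 50 ng/mL. A few wells per mouse will have only M-CSF, as my undifferentiated reference. Feeds go in the calendar for every third day.

I'll stop all the plates together, between days 10 and 14, and stain for TRAP. Working from coded plates, I'll count stained cells with at least three nuclei, take a mean for each mouse, and summarize those means by genotype.

For the budget, the macrophage total divided by 2,000 gives wells per mouse. Multiplying by osteoclasts per well gives the yield per mouse. The number of wells the course needs, divided by wells per mouse and rounded up, gives the animals required.

I'll send the group those figures under the heading "Osteoclast-forming capacity two weeks after tamoxifen" and book the mice accordingly.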